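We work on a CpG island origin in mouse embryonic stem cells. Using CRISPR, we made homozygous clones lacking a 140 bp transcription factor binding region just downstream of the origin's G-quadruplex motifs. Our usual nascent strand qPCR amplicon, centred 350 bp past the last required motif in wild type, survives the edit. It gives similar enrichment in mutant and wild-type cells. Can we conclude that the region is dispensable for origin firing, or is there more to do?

These data arise from nascent strands of varying lengths and start points, whose overlap forms a peak near the origin. An amplicon reports the height at one spot. Your deletion brought that spot from 350 to 210 bp past the motifs, so a more favourable position could be hiding weaker firing. Shifts of under 200 bp can matter about twofold, although the evidence is limited and your locus may differ.

1. Count from the 3′ end of the last required motif, along the G-rich strand, to each amplicon midpoint.
2. Design a mutant assay 140 bp further along the original sequence, restoring the 350 bp distance to within about 20 bp.
3. Calibrate both pairs on each line's genomic DNA. Normalise to a strong unedited origin in the same preparation, allowing for copy number, and check background about 5 kb away.
4. Run both pairs, plus another further out, on wild type and at least two mutant clones. Plot enrichment against distance.

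Overlapping profiles support dispensability, while a consistently lower mutant profile indicates a loss. If the peak moves or widens, no single amplicon settles the question.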